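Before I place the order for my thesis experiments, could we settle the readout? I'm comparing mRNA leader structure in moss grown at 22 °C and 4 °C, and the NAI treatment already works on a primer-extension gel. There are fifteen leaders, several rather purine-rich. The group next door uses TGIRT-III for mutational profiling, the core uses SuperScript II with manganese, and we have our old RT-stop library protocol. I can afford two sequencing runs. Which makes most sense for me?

I'd use SuperScript II with manganese and sequence the fifteen leaders as targeted amplicons. It is the best-established mutational readout for SHAPE adducts, and your core already runs it. TGIRT-III is excellent for DMS, but with NAI it can give weak signal at adenine, so any of your purine-rich leaders with many As could look falsely structured. Your gel shows that the adducts form and stop the enzyme, but not that they will be read as mutations.

Start with 1 to 2 µg of DNase-treated RNA and gene-specific primers. Reverse transcribe for three hours at 42 °C in 50 mM Tris pH 8.0, 75 mM KCl, 10 mM DTT, 0.5 mM dNTPs and 6 mM freshly added manganese chloride. Keep amplicons around 200 to 300 nucleotides, with reverse primers in the coding sequence. Primer sites give no data, so put forward primers as close to the transcript start as possible.

Use the first run as a pilot, with all fifteen leaders, NAI and DMSO at both temperatures, and an 18S amplicon as a benchmark. Aim for at least 5,000 reads per position, and check that each of the four bases gives signal above background. Use the second to complete three biological replicates and top up weak targets.

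NAI reacts more slowly at 4 °C, so run a time course on your gel first and choose times giving similar overall modification, then quench with DTT. Otherwise, less labeling could pass for more folding. Probing extracted RNA at both temperatures also helps separate direct thermal effects from cellular ones.

Keep the RT-stop protocol as the fallback if the pilot gives too few mutations despite a good gel. It detects NAI well, but brings ligation bias and poor coverage near the cap. I'd only order TGIRT-III if you switch to DMS, which would be a good cross-check for the A-rich leaders.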